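A flat trace looks like an inhibited enzyme, but in the assay I've been reading about, it can mean a disabled reporter. The product should displace a dye from a barrel-shaped molecule, and the solvent DMSO has already done so. My general note is that a poor binder in enormous excess can still fill a cavity.

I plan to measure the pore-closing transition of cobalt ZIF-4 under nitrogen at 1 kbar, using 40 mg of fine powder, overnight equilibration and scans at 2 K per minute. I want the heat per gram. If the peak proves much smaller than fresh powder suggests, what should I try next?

I too have cavities bathed in something so plentiful that low affinity is no protection. With nitrogen as the solvent and pores as the barrel, I could mistake a disabled sample for an insensitive instrument.

Lowering the pressure, the analogue of using less DMSO, may come too late. In zinc ZIF-4, hours of nitrogen far below published collapse thresholds lastingly move the transition by tens of kelvin and inactivate much of the mass, partly as a dense polymorph. For cobalt I can only suspect this.

I'll therefore examine the recovered powder as an unknown, with a wide ambient-pressure scan and quantitative diffraction across the transition. If it differs from fresh powder, I'll recalculate the heat per active gram and try an unexposed portion in silicone oil.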